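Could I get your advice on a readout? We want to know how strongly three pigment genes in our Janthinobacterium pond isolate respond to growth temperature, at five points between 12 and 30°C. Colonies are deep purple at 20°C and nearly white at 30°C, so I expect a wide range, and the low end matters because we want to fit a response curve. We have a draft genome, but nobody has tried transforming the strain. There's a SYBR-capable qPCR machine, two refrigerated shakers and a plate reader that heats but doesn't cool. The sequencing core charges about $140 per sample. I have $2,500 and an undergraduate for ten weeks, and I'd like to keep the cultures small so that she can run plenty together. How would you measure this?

Use RT-qPCR, which covers a wide range, is sensitive at the low end and needs no genetics. Sequencing five temperatures in triplicate would take $2,100 before extractions.

1. Spend the first three weeks validating primers for your targets and three candidate references, such as rpoD, gyrB and recA. Aim for 90 to 110% efficiency and single melt peaks, and keep the two references steadiest across 12, 20 and 30°C.

2. Grow at 12, 16, 20, 25 and 30°C. Running all ten temperature pairings, balanced between shakers, gives four replicates each in about five weeks.

3. Use 10 ml in 50 ml glass flasks at 200 rpm, keeping this fixed because aeration affects pigment. Some plastic vessels can switch on a bacterial gene that temperature should keep off. That may not apply to your isolate, but if she wants disposables, first compare each lot with glass at 30°C, matching fill and shaking.

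4. Harvest into RNA stabilizer at the same growth stage, since violacein, your likely pigment, is usually quorum regulated. Choose the stage when color first appears at 20°C, and follow growth at 720 nm, where it interferes less.

5. Treat with DNase and include no-RT controls, because stray DNA would flatten the low end. Look for at least five cycles of separation, then fit the curve to log2 expression.

Allow roughly $1,500 for reagents, leaving money for repeats. I'd also extract a spare pellet from each culture with ethanol and read it at 575 nm. White cells with abundant transcript would suggest that temperature acts after transcription.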